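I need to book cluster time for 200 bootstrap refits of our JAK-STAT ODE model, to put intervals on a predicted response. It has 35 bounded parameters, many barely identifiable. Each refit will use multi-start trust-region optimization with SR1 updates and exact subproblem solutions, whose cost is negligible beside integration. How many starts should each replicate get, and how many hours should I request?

Both numbers depend on how often a start succeeds, and this plan has every step take estimated curvature entirely at its word. A search free to move in any direction can be drawn to wherever the estimate is most wrongly optimistic.

Here SR1 supplies the estimate, and it can show negative curvature that leads nowhere useful. That probably explains why exact steps often give fewer successes per gradient evaluation than a two-dimensional search, even with free linear algebra. I could book too many hours or, worse, leave replicates short of their best fits and report optimizer failures as statistical uncertainty.

Other labs don't all find this, so the booking should follow a pilot. On a few bootstrap datasets I'll run identical starts through the exact solver and through one restricted to the gradient–Newton plane. When the scaled Hessian is indefinite, the latter replaces the Newton direction with the eigenvector of the most negative eigenvalue.

Success will mean finishing within two negative log-likelihood units of that dataset's best pooled fit. I'll inspect both the count and the count per gradient evaluation, and adopt the plane unless exact solving is clearly ahead. Then I'll allow enough starts to expect several successes per replicate, and request that number times 200 times the mean time per start.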